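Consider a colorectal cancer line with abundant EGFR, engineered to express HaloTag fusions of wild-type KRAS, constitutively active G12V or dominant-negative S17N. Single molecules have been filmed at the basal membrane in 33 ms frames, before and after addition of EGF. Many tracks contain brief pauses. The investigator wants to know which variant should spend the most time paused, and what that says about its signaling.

A pause can reflect binding to any slow partner, so ranking by activity misplaces mutants that cling to their activator. S17N binds effectors poorly but holds the exchange factor SOS1 tightly. After EGF, membrane SOS1 is trapped about twice as much as the effector BRAF. This probably explains why trapping can run from S17N down through G12V to wild-type.

Begin by listing each variant's upstream and downstream partners and tracking them under identical stimulation. Estimate trapping as Σ pᵢfᵢ, where pᵢ is the fraction of time in each free or bound state and fᵢ is that state's trapped fraction. Compare this with trapped time divided by tracked time, at matched times after EGF. Serum-starved wild-type supplies the low reference.

Next, measure GTP loading by pull-down and image KRAS with SOS1 in two colors, using an inert membrane protein as the control. High trapping, low loading and colocalization together suggest unproductive upstream binding.

Results differ between laboratories, and the order may fail without strong SOS1 recruitment. Verify it in your cells, and deplete SOS1 before assigning cause.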